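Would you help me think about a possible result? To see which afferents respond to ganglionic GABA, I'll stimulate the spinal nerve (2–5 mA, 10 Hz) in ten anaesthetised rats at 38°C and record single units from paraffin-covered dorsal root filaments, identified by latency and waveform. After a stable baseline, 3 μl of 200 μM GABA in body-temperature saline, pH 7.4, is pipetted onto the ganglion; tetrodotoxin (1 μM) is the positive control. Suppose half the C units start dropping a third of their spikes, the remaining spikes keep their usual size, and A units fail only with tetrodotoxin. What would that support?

A spike evoked in the spinal nerve must pass the T-junction in the ganglion to reach the dorsal root. In thin C fibres this junction has a low safety margin, so the shunting and depolarisation produced by GABA-A receptors could plausibly cause intermittent failure while A fibres keep conducting.

The first alternative is disturbance from the drop itself. However, 3 μl of warm saline at pH 7.4 offers little thermal or chemical stimulus, and 200 μM GABA adds negligible osmolarity. Moving the filament or shunting the electrode with saline would change spike size and affect the recording generally. It could hide small C spikes first, but the surviving spikes would then shrink too. Full-sized spikes interspersed with complete absences point to propagation failure. A saline-only application is a worthwhile confirmation, but is unlikely to reproduce this pattern.

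The second is that C fibres can slow and fail during sustained 10 Hz stimulation. To explain the result, fatigue would have to begin at the time of application in many units that had followed reliably until then, which a stable baseline at the same frequency makes unlikely. Tracking waveform as well as latency also guards against scoring delayed spikes as missing. Repetitive firing may narrow the safety margin on which GABA acts, so the size of the effect belongs to this stimulation rate.

The result would support the conclusion that GABA applied to the ganglion preferentially filters conduction in a subset of C afferents, probably at the T-junction, while sparing A-fibre conduction under these conditions. Tetrodotoxin shows that applied drug can reach the A fibres and that their failure is detectable. Their continued conduction does not mean that they lack GABA receptors, since they may respond without losing spikes. Washout and a GABA-A antagonist would establish reversibility and the receptor involved, while a role for endogenous GABA would remain a separate question.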